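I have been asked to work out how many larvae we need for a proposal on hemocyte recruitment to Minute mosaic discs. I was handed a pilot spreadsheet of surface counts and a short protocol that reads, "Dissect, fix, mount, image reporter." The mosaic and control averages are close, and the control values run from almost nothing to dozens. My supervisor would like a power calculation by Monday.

Nothing is washed between fixing and mounting. My variance estimate would therefore largely describe stray hemocytes clinging from the hemolymph. Preserving them feels unbiased, but recruits seem to cling harder, so differential loss is exactly what I want. I'll request control and known recruiting discs taken through zero to five mild, rotating 10-minute washes, avoiding force that would strip both. Experience elsewhere is inconsistent, so I need to see controls settle low while positives keep cells, likely by wash three or four. Then I'll calculate sample size from a new Minute pilot prepared that way.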